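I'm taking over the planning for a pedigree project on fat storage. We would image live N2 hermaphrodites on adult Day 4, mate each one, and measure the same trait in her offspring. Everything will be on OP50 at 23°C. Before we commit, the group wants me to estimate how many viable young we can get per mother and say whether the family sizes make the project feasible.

A quick count from ordinary matings would understate what these mothers can produce, and I might reject a workable project. Day 4 hermaphrodites give more progeny with young males if they have first had a temporary dose of FUdR. That is easy to overlook when I think of it only as a way to stop hatching.

So I need two estimates. One group will spend hours 48 through 72 after egg preparation on 25 µM FUdR and then be washed onto fresh, seeded plates lacking the drug. The other will have matching transfers and abundant food without exposure. Six days after egg preparation, I'll image them, house each mother with Day 1 wild-type males, and tally her live young.

Whether treatment leaves a mark on the offspring has yet to be determined, and they are what we want to measure. I'll compare their growth and fat stores between groups.

If untreated families are large enough, I'll recommend those. If they aren't, I'll recommend pulsing as long as it clearly closes the gap and the offspring look normal.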